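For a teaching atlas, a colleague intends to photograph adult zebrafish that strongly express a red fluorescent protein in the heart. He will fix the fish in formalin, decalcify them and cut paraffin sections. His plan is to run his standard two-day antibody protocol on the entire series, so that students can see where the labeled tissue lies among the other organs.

The plan should produce good pictures, but the series might not need staining. In vaccinia-infected mouse lung, highly expressed mScarlet and TagGFP2 can be seen directly in paraffin sections. Findings vary among labs, with some seeing almost complete loss, and decalcified fish are different material. A three-slide check is therefore worthwhile.

He needs two consecutive sections through a labeled heart and one from an identically processed nontransgenic fish. One labeled section gets his antibody protocol. The other two slides are dewaxed, brought through graded ethanol to water and coverslipped in aqueous antifade with DAPI, avoiding heat retrieval because it may quench fluorescence. He should photograph both at one exposure, just below saturation for the brightest cells.

Usable signal will trace cells, clearly outshine the nontransgenic heart and cover the same territory as the antibody. Large gaps would favor staining or frozen sections. My recommendation is to run these three slides now and, given a match, photograph the atlas unstained, retaining adjacent sections for dim or blank levels.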